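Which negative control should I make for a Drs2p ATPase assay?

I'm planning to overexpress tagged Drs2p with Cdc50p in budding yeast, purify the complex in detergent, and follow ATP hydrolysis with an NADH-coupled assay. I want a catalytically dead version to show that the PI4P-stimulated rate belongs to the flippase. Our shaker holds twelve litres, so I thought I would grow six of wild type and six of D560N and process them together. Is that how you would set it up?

Best answer: Give those six litres to E342Q instead. D560N expresses very poorly in this system, so you would recover far less of both Drs2p and Cdc50p, and equal eluate volumes would be badly matched. E342Q, which blocks dephosphorylation, purifies with its partner at wild-type levels.

Express it with Cdc50p from one plasmid and treat it exactly like wild type. Assay both preparations with and without PI4P, always including phosphatidylserine. The mutant will retain some background hydrolysis, so use the absence of detectable PI4P stimulation as your test of inactivity.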